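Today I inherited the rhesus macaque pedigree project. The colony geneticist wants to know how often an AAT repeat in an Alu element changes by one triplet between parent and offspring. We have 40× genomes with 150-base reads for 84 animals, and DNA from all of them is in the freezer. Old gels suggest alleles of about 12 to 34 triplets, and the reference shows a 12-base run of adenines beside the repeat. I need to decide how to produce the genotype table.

My first thought is to call the existing genomes, but how many reads would cross the longest allele? I expect (C/2) × (R − L − 2F)/R, where C is coverage, R is read length, L includes the repeat and adjoining homopolymer, and F is the anchor needed on each side. Allowing 12-base anchors gives 20 × (150 − 114 − 24)/150, or 1.6 reads, before losses to ambiguous Alu mapping.

In humans, standard callers can disagree with long-read amplicons for most carriers of longer normal alleles at such a repeat. That knowledge rests on one locus, but my macaques face the same arithmetic. I cannot just redo suspicious animals, because one with an overlooked allele may look perfectly homozygous. Every animal in the comparison needs long reads.

1. I will assign SNP haplotypes from the genomes and pick informative families.
2. I will pull DNA for all their parents and offspring.
3. I will run long-range PCR from unique sequence beyond the Alu and record the band sizes.
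4. I will purify the products and target about 3,000 nanopore reads across the repeat per animal, although nobody has established the minimum. One basecalling model will serve for all runs.
5. I will genotype with TRGT, holding the repeat boundaries constant.
6. I will examine individual reads, particularly where calls contradict bands or haplotypes. Two short alleles on a background that predicts a long one suggest dropout, though a rare recombinant is possible. PCR stutter and preference for short products also need watching.
7. I will send a subset covering the length range for capillary fragment analysis before calling anything exact. Basecalling can shift counts by a few units at other repeats despite great depth, and I do not know the offset here.

If we later want a short-read shortcut, even our own spanning-read counter, I will first test it against validated amplicons in a few dozen animals enriched for longer alleles. I would score exact agreement on both alleles, missed alleles and signed error by length.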